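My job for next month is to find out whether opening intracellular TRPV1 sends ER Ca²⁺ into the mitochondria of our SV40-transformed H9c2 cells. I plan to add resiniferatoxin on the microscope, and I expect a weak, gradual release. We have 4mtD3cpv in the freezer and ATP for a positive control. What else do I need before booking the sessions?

I need mito-R-GECO1. In these cells it can rise during this leak while 4mtD3cpv shows nothing. Since 4mtD3cpv still answers to ATP, I could walk away with a very persuasive false negative. Higher affinity is the likely reason for the difference, although matrix pH could contribute.

I'll transfect 2 µg of plasmid per well of a six-well plate, putting the two probes on sister coverslips. After 48 hours, I'll image every 5 seconds at room temperature in Ca²⁺-free buffer with 1 mM EGTA. Resiniferatoxin at 10 µM is workable, but I'll titrate up from nanomolar doses. I'll give 100 µM ATP separately and finish with 1 µM ionomycin.

Without a ratio, I need a time-matched vehicle to track drift. I also need a matrix pH control and an ER sensor to confirm release. Pretreatment with 10 µM iodoresiniferatoxin blocks most release, but it can lower R-GECO1 fluorescence itself, so it gets its own coverslip.

I'll order the plasmid now and accept no flat 4mtD3cpv trace until I've run both probes.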